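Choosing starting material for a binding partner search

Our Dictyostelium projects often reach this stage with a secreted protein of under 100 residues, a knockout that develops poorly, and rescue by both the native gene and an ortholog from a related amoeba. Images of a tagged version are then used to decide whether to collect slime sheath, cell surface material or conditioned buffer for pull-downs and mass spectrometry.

1. **Show that the exact fusion rescues before collecting material.** Quantify development against wild type, knockout and untagged complement. A tag tolerated by one ortholog can abolish the other's activity without altering its location, and an inactive bait may miss the partners you want.
2. **Build alternatives at the outset.** Include a shorter tag, a second position and the tagged ortholog, since extra clones cannot repair a dead design. The limited evidence supports no safe identity cutoff.
3. **Pilot ln(0.05)/ln(1 − p) clones per design, rounded up.** If p is the untagged rescue fraction, this finds a rescuer at least 95% of the time for an equally active fusion.
4. **Check secretion and size.** Repeated failure despite intact secreted protein means the construct should be replaced.
5. **Keep any working ortholog fusion.** If native fusions fail, it can guide the choice of compartment. Record it as a surrogate, because it is a different protein.
6. **Confirm that compartment with untagged native protein.** Blot fractions with a specific antibody, compartment markers and a lysis control, because ruptured cells can make intracellular protein appear secreted.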